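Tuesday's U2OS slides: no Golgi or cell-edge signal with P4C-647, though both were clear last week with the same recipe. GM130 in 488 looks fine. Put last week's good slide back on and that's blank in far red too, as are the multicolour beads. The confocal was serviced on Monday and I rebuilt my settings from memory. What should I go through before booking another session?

The fault is in the far-red imaging path, most likely your rebuilt settings, since blank beads can't be blamed on your staining. Keep Tuesday's slides cold and dark, as they're probably fine.

Open last week's raw file in Fiji with Bio-Formats and compare its metadata with Tuesday's. Check that the 633 or 640 nm line was enabled at the same power, the main dichroic matched it, and detection covered roughly 650 to 720 nm. Then compare detector, gain and pinhole, and check that the laser was assigned to the right sequential track. Most systems can reload settings directly from an old image, which is the easiest fix.

If they match, suspect that the red laser was left off, disconnected or misaligned after the service. Ask the facility manager whether anyone has seen far-red signal since Monday, and request ten minutes with the beads and your reloaded settings. If they appear only with the pinhole wide open, suspect alignment. If they stay blank, scan with just the red laser and the transmitted light detector. No image means the laser isn't reaching the sample, whereas a normal image points to the emission path or detector. Hardware faults go back to the engineer, so use another microscope meanwhile.

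Book once the beads show up, and start with last week's good slide.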